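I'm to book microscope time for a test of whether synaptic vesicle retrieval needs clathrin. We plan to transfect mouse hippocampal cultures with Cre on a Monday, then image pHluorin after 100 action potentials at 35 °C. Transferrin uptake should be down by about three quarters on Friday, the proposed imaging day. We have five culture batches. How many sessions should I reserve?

The timetable assumes that once one job of a protein has failed, its other jobs have been tested too. But a job needing only a little activity stays at its maximum through most of the decline. Bacterial sensor kinases show this: a severely weakened enzyme can still give a full cellular response, and repeating the measurement doesn't expose it.

Friday's leftover clathrin could be that residual activity. Five Friday sessions might agree beautifully and lead me to call retrieval independent just before it would have failed.

Retrieval can remain near normal with about a quarter of the clathrin, when transferrin uptake is already largely lost, and drop severalfold at about an eighth, even at our temperature. Other labs don't all see this, so I need to check. I'll reserve Friday, Saturday and Sunday for each batch, fifteen sessions, with Mondays in reserve if loss hasn't reached about 90%. Each day I'll also measure uptake and stain for clathrin against untransfected neighbours. Batches may run at different speeds, so I'll plot both processes against residual protein instead of pooling by day.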